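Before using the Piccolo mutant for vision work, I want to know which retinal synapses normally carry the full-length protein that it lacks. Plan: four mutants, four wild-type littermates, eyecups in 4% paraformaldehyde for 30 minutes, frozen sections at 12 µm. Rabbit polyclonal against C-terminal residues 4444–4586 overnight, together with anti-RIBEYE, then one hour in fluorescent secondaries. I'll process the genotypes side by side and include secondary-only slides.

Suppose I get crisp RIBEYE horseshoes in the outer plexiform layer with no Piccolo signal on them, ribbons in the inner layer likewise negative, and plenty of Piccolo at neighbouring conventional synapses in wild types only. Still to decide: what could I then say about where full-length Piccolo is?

The obvious reading is that full-length Piccolo sits at conventional synapses and is missing from ribbons. Loss of the conventional signal in mutants ties that staining to Piccolo itself.

Could the ribbons be falsely negative because their epitope is hidden? Thirty minutes of fixation is mild, and crisp RIBEYE shows that the ribbons are preserved and accessible to antibodies. Neighbouring synapses show that the Piccolo antibody works in the same sections. Masking would have to hide every site the polyclonal recognises across about 140 residues, at both photoreceptor and bipolar ribbons, while sparing conventional synapses. That is unlikely. The antibody cannot see variants lacking the C terminus, so ribbons could still carry a shorter form, but my question concerns the full-length protein.

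The straightforward reading holds. Full-length Piccolo is at conventional synapses of the inner plexiform layer, presumably mostly amacrine, and is undetectable at photoreceptor and bipolar ribbons. Those conventional synapses are where I should first look for direct retinal effects of losing it.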